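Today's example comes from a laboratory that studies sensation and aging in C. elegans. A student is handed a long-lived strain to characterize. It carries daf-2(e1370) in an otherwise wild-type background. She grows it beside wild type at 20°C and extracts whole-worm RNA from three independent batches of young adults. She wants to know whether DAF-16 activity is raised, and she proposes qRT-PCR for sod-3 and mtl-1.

Will those two genes do the job? Recall when they let us down. In a sensory cilia mutant such as daf-10, long life can require daf-16 while sod-3 and mtl-1 sit at wild-type levels. The signature there consists mostly of lowered DAF-16-repressed genes, so you would need to measure both directions.

Now look at her genotype. Her only mutation is in daf-2, the insulin/IGF-1 receptor gene. Reduced signaling through that receptor is exactly the condition for which these reporters are established. Her proposal is sound, and she should go ahead.

First, she confirms that the batches were matched by developmental stage, since daf-2 animals can develop more slowly, and that they ate the same bacteria.

Second, she checks that her primers amplify single products with efficiencies close to 100 percent. She runs sod-3, mtl-1 and several stable reference genes on every batch, including controls without template and without reverse transcriptase.

Third, she averages her technical replicates and subtracts the mean reference Ct from each target Ct. That gives ΔCt. Mutant ΔCt minus wild-type ΔCt gives ΔΔCt, and reversing the sign gives log2 fold change. A target that crosses threshold three cycles earlier, after normalization, is up about eightfold.

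Fourth, she compares the strains statistically using ΔCt, counting each independent batch as one observation. She should expect both transcripts to rise clearly, and she can read that as evidence of increased DAF-16 activity. If neither rises, she should check the strain and the assay.

Finally, to demonstrate dependence formally, she compares a daf-16; daf-2 double mutant with the daf-16 null alone, where the induction should largely disappear. Any claim about longevity would need lifespan measurements too. For the question she has asked, though, her two reporters are the right tools, and she can set up the plate this afternoon.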